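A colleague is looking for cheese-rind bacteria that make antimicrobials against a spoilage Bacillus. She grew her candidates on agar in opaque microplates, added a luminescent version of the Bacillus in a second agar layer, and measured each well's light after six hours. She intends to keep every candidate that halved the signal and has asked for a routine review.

She should repeat the assay with the Bacillus added in broth. Slowly spreading compounds may leave the perimeter of an agar layer alight, masking useful candidates. Halving the signal also proves little, since competition can do that. She should wait 24 to 48 hours and require background readings, defined as at most the Bacillus-free blank mean plus four standard deviations. The benefit is unverified for this organism, so known positive and negative strains belong on each plate. Hits need separate confirmation, including a pH check, because strong acid also darkens wells.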